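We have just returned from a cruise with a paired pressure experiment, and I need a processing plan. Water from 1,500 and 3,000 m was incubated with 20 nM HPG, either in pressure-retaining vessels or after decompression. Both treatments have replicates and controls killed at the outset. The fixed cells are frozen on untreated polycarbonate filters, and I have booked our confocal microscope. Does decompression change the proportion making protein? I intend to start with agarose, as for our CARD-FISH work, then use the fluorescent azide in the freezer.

Change the preparation before using that booking. Many of these cells will lie near the detection limit. If one treatment makes them slightly dimmer, an insensitive assay will report that they stopped working, so treating both arms alike does not cancel the error. A confocal can reject some stray light, but it cannot replace dye that never attached.

1. Cut wedges from every sample and control without embedding them. Putting agarose on first gives around double the background.
2. Check the label on your azide, and buy Alexa Fluor 488 picolyl azide if yours is the standard kind. Otherwise you could overlook half the active cells, and extra copper will not rescue them.
3. Give each wedge 300 µl of freshly mixed copper click reagent containing 5–10 µM picolyl azide. Leave it for 30 minutes in darkness at room temperature. Enzyme treatment appears unnecessary here.
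4. Rinse in three changes of about 20 ml of ultrapure water, and dry at 37 °C for 10 minutes.
5. If you want identities, this is the time for 0.1% low-melting agarose, permeabilisation and hybridisation.
6. Place each wedge cell-side down on a slide thinly coated with 3% gelatine, let it dry and peel. Expect roughly threefold less background in widefield images, and check the gain on your confocal. Avoid freeze transfer, which can lose half the cells or more.
7. Compare recovered and initial counts, and inspect the peeled membrane. Fragments can inflate totals by 10–20%.
8. Hold laser power, gain, pinhole and dwell time constant, without saturation. Record at least 800 DAPI cells per replicate, accepting coincident HPG signals above a cutoff passed by under 2% of killed cells.
9. Calculate the percentage positive and subtract the pressurised value from the decompressed value within each pair.

The evidence behind this workflow is modest, so rehearse it on spare wedges, checking cell and signal retention. Even picolyl azide tends to undercount below 2,000 m, so interpret your deeper percentages as probable underestimates.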